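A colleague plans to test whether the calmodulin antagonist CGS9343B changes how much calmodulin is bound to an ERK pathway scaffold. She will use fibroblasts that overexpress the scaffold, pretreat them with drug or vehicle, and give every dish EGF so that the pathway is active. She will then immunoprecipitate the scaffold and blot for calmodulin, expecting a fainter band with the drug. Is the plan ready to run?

The plan needs unstimulated dishes, and its prediction points the wrong way. EGF alone removes nearly all the calmodulin recovered with the scaffold in about a minute. CGS9343B prevents that loss while leaving resting binding unchanged. Her drug lane should therefore be much stronger than her vehicle lane, and with only those two she could wrongly conclude that the drug promotes binding. Switching to resting cells alone would miss the effect altogether.

This behavior is established in serum-starved mouse embryo fibroblasts with about ninefold excess KSR1, under the conditions below. If her line differs, she should check the pattern before relying on it. I would revise the plan as follows.

1. Put 1 mM calcium in the lysis and wash buffers. Binding is abolished by 1 mM EGTA, which would leave nothing to compare.
2. Establish the response to EGF alone. Starve cells of serum for 16 hours, add 100 ng/ml EGF, and harvest at 0, 1, 5 and 10 minutes. Precipitate the scaffold with an IgG control alongside.
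3. Include vehicle or 40 μM CGS9343B for the entire starvation, then harvest each group with and without 10 minutes of EGF. Process these four conditions together in at least three independent experiments.
4. Verify that pretreatment does not alter viability, protein abundance or resting MEK and ERK binding.
5. Divide each calmodulin signal by its precipitated scaffold signal to obtain R, setting resting vehicle to 1. Within each treatment, calculate R(stimulated) − R(resting). Complete loss gives about −1, and full prevention gives about 0.

Before crediting calmodulin for the effect, she should blot the inputs for phosphorylated EGF receptor, because a drop points to an upstream block. If receptor activation is intact, a structurally unrelated antagonist is the first thing to try.

I would approve the experiment once both treatments have their own resting controls and the buffers contain calcium.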